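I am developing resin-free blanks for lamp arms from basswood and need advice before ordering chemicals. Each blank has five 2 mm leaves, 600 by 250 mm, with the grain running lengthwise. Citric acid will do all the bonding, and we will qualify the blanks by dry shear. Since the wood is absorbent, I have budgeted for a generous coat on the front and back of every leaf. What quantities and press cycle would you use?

Budget for just four coats per blank, so that a coated face always lies against raw wood. Front-and-back coverage seems like insurance, but with citric acid alone it can leave poplar badly delaminated, and I would avoid starting that way in basswood. The wood's own polymers become the adhesive through esterification, so extra acid need not add strength.

Use a 50% aqueous solution at 134 g/m², which is 20.1 g per coat and about 40 g of solid acid per blank. Mist one side of four smooth leaves, flag those sides, and oven-dry at 60 °C for six hours. Build the blank with the flagged sides uppermost, finishing with the raw leaf. Run a twenty-minute cycle at 180 °C: five minutes at 1.5 MPa, ten at 3.0, and two and a half each at 1.5 and 0.5.

This guidance is borrowed from poplar, where the reason for the failure is still uncertain. Before production, make several trial blanks, including some with the same dose shared between both faces. Require closed edges after cutting and at least 1 N/mm² in dry shear.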